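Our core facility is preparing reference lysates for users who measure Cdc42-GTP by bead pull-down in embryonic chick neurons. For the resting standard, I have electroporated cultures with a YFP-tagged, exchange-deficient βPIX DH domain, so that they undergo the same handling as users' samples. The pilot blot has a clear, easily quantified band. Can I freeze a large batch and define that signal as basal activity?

Use YFP alone for the resting standard. Your mutant may soak up non-muscle myosin II, which normally inhibits Dbl-family exchange factors by their DH domains. Freed endogenous factors could then elevate Cdc42-GTP, making users' samples look falsely low.

Experience differs among labs, so check a small batch. Compare the GTP-bound fraction of Cdc42 in YFP-only, mutant and wild-type cultures. Also immunoprecipitate chick βPIX with an antibody recognizing a site beyond DH. If the mutant increases that fraction and reduces myosin IIB per recovered βPIX, suspect competition for the inhibitor.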